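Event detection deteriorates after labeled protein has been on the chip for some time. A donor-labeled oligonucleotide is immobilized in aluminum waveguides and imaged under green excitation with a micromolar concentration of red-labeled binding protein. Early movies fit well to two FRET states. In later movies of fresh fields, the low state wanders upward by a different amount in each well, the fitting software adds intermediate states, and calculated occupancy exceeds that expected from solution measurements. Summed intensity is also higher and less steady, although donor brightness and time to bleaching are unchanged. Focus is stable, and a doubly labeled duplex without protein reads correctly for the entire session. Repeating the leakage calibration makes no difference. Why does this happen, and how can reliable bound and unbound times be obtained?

Most likely, labeled protein is accumulating on the well surfaces. Green light weakly excites it directly, adding a fluctuating, well-specific red background that inflates apparent FRET and occupancy. To confirm, wash out the protein and look for persistent fluorescence under red excitation, including in DNA-free wells.

Sticking leaves the donor unchanged, so require a donor drop. Exclude donor blinks and bleaching, then calculate A × (D − D0)² from the corrected acceptor (A), donor (D) and that molecule's median unbound donor intensity (D0). Set one threshold per trace above baseline noise. This can miss low-FRET binding, so check assignments against both channels or a fit of the donor alone.

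- Passivate the aluminum with poly(vinylphosphonic acid) and the floor with PEG-silane, then try 0.5 mg/mL BSA and 0.02% Tween 20.
- Spin out aggregates, lower the concentration and change chips sooner.

Treat dwells ended by bleaching as censored. If early and late rates still disagree, keep only the early movies.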